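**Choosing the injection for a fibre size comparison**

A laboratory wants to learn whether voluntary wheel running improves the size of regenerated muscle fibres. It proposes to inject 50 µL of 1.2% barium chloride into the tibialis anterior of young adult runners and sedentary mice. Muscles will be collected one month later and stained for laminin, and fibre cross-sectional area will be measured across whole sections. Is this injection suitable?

Yes, it is suitable. The reason to question a 50 µL injection is its effect on satellite cells soon after injury. In this muscle it leaves far fewer of them detectable at 18 hours than 10 µL does, and an activation assay at that stage examines a heavily depleted population. Experiments on the first day therefore call for 10 µL.

Here the muscles are collected after a month, and the readout is fibre size. Satellite cell proliferation is already similar between the two volumes by day four, and the muscle regenerates well despite the early loss. Nothing in this comparison depends on counting cells during the first day.

What the comparison does need is widespread damage. A small injection can leave patches untouched, and fibres that were never injured would then be mixed into the measurement of regenerated ones. Keep needle placement consistent between runners and sedentary mice, sample the same level of each muscle, and go ahead with 50 µL in both groups.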